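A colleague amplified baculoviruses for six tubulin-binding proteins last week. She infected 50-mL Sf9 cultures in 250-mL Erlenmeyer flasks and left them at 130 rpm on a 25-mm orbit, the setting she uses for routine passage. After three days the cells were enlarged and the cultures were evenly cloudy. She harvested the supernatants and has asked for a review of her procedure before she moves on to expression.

Keep the same shaker setting, titer the stocks, and proceed to expression. A speed chosen for healthy Sf9 can fail after infection in narrow, round, U-bottom deep wells, where swollen cells settle unless shaken at about 1,200 rpm on a 3-mm orbit. These cultures were in Erlenmeyer flasks, where ordinary swirling sweeps the base and carries infected cells along with it. Their even cloudiness is consistent with that. The deep-well figure has no bearing on her vessels, and she was right to use her passage speed throughout.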